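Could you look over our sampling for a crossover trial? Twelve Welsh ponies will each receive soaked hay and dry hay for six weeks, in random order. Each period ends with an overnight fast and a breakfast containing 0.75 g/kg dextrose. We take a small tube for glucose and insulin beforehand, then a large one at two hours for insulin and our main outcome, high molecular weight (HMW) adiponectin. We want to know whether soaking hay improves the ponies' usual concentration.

Move the large tube to immediately before the dextrose breakfast, and measure HMW adiponectin in that sample. Keep the overnight fast identical in both periods, and use the two-hour draw for insulin and glucose.

The test meal can raise HMW adiponectin by roughly 20–50% within two hours, even while total adiponectin appears steady. Your current schedule would therefore measure each pony's resting concentration plus its response to breakfast. A crossover cancels that response only if it is the same on both diets, which you cannot assume.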